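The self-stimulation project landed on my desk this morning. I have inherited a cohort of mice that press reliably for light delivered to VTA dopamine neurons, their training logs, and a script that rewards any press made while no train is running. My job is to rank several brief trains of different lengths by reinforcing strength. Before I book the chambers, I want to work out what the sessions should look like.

Press rates stop tracking reward strength once an animal is responding as quickly as it can, and even modest trains can get it there. The inherited script could therefore hand me a false tie.

What I need most is a gap that only stronger trains can bridge. I'll drop any cues and leave the lever unrewarded for 1 s after the last pulse. Each session gets one train length, with ten minutes apiece at 0, 1, 3, 10 and 0 s, the last as a fatigue check. I'll analyze square-rooted presses from the second half of each block for a within-animal length-by-lockout interaction, and see whether it remains without presses during stimulation.

I can't assume one second suits our rig, since experience elsewhere is mixed. Mice can fade at 3 s, while rats can persist at 20 s. Uniformly high pilot rates will mean waiting longer, and uniformly low ones will mean waiting less.

Ratios of 5–10 deserve a pilot too. They might wipe out pressing, but they can distinguish frequencies in rats. Whether they distinguish my durations is something I must find out.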